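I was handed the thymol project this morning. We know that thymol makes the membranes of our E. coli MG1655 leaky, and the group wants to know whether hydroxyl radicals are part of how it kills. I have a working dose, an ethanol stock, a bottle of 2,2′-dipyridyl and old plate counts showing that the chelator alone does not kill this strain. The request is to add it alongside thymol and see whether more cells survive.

Above all, I need to measure the radical signal in the cells that get thymol and dipyridyl together. A failure to rescue tells me about radicals only if the chelator actually lowered them there. With a membrane-active compound, it can instead push up the signal, the DNA damage and the killing, even at a dose that cells tolerate alone. So the old counts don't cover me, and neither would rescue from some other stress.

I'll split at least three independent cultures six ways, giving ethanol or thymol with 0, 250 or 500 µM dipyridyl. Each tube gets plated for colony-forming units (CFU) and read on the flow cytometer with hydroxyphenyl fluorescein (HPF), beside a no-dye sample. My measure of killing is log10(CFU with ethanol / CFU with thymol), always at matching chelator doses.

How will I read it? If HPF and killing drop together, radicals may contribute, though I must remember that HPF isn't perfectly specific. If HPF is back at baseline and the cells still die, radicals probably aren't needed. If HPF stays up or climbs, I haven't shown suppression and have no answer. More killing would mean that thymol and the chelator interact. Flat killing might hide protection cancelled by harm, although that is only an inference.

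I'll book the anaerobic chamber too, even if I see rescue. That comparison needs CFU and HPF in air and without oxygen, with no chelator. I'll grow the starters anaerobically, purge the medium and make sure an obligate aerobe fails to grow. If thymol kills just as well there, it doesn't require reactive oxygen, which could still play a part in air.

Evidence for the backfiring is thin, and dipyridyl does protect against some membrane-active compounds, so only these tubes can tell me how thymol behaves. Until then, I'll record any unchanged survival as unresolved.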